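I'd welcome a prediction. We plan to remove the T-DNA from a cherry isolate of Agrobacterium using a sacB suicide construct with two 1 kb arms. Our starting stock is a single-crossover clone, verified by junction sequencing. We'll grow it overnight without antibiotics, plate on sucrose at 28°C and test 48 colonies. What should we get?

A non-replicating donor in a wild strain does give me pause, since it must integrate before it is lost. Some Agrobacterium strains yield no such crossovers, leaving counterselection nothing to work on, and those call for a replicating donor. That failure, however, requires the first crossover to be still ahead of you, and your stock already has it.

Expect a mixture of deletions and wild-type revertants, depending on which arm recombines, with perhaps some survivors that have merely inactivated sacB. Proceed as planned, patch for loss of the vector's resistance, and identify deletions using primers outside both arms.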